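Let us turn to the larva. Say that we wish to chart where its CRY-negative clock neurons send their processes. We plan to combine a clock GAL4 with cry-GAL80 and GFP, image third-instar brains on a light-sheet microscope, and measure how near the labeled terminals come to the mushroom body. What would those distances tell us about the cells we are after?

A quick measurement might give you the distance from the wrong neuron's terminals. In adults, cry-GAL80 can leave CRY-positive clock cells labeled. Whether your larvae do likewise is something to test.

Treat every cell type in the parent driver as a possible contributor. Image about ten brains each with and without GAL80, matching settings and using a bright, non-stochastic reporter. Count labeled cells by group with PER and PDF counterstains. If only the targets remain, measure away. Otherwise, hold your assignments as tentative and confirm the terminals with an independent, narrower driver.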